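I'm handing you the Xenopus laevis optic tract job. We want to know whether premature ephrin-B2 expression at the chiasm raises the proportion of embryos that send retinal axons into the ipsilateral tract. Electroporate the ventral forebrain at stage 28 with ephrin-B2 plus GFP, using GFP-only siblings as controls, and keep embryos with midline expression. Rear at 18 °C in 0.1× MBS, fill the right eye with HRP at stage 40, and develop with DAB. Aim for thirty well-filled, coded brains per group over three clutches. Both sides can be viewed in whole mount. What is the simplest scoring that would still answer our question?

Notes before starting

The question is about the proportion of embryos, so a yes or no for each brain might be enough. That would fail if most controls already scored yes. However, the normal ipsilateral projection in Xenopus develops around metamorphosis, and at stage 40 the pathway is almost entirely crossed. An occasional stray fibre in the GFP siblings will still leave plenty of room to see an increase.

Could the ephrin arrive late or disappear early? The first axons reach the chiasm around stage 32, and at 18 °C that leaves several hours after electroporation for expression to begin. More axons keep arriving afterwards, so missing a few pioneers would hardly erase the effect. Expression should last the two or three days required. Misrouted fibres might eventually be pruned, but stage 40 is still early in tectal innervation, and wholesale removal by then seems unlikely.

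Mosaic expression means that some embryos will divert a few axons and others many. Counting fibres or measuring DAB density might describe that variation, but both depend on the fill, and bundled axons cannot be counted reliably in whole mount. Neither is needed to establish how many embryos respond. Thirty per group should reveal a substantial rise over a low background, although a slight one could escape.

Could I mistake something else for an ipsilateral axon? Only the right eye is filled, and I can inspect both sides, so the crossed tract showing through is easy to place by focusing. Diffuse DAB background will not resemble a fibre continuous with the labelled nerve, and the coding keeps borderline decisions from favouring either group. Sections would add little.

I'll score each coded, well-filled brain once, as positive if at least one labelled axon can be followed from the chiasm into the right optic tract, and otherwise negative. I'll report positives over totals by clutch and compare the groups with an exact test stratified by clutch. I'm quite sure that answers what was asked.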